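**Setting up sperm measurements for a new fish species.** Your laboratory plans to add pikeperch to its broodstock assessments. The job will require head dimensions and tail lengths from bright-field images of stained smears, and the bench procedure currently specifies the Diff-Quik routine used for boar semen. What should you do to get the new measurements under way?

Check your stain against unstained cells first. In fresh Russian sturgeon semen, standard Diff-Quik swells heads and brief dips leave tails barely visible, so treat both as risks in pikeperch.

Split one sample among your routine, an unstained, unactivated phase-contrast mount, and Spermac (5 minutes' fixation, 15 minutes' drying at 37 °C, 1 minute each in A, B and C with tap-water washes, then air-drying). Measure about 30 heads and tails each on coded images. Keep your routine if it matches the unstained cells, and switch if only Spermac does.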